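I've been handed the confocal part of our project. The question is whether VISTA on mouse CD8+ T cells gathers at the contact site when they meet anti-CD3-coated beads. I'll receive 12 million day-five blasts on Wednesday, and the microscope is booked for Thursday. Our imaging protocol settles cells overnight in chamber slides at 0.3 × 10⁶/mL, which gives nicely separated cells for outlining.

I should hold the cells at 3 × 10⁶/mL or more overnight and thin them out only just before adding beads. Sparse mouse CD8+ blasts lose surface VISTA within 24 hours, although dense ones keep it for days. With our standard slide preparation, I could photograph blank membranes and wrongly decide that activation had switched the protein off.

My 12 million cells can go into 4 mL at most. I'll park them in a flat-bottom 96-well plate at 200 µL each, or roughly 2 × 10⁶ cells/cm². If I use another vessel, I'll match that figure too (concentration × volume ÷ growth area), since nobody knows whether contact or something soluble is responsible.

Even a few hours spread out could cost signal. On Thursday I'll dilute one batch at a time, allow brief bead contact and fix promptly, with identical timing for every slide.

I'm relying on one lab's threshold, so I want flow checks of VISTA and viability, with an isotype control, on receipt and on Thursday morning. One more aliquot, diluted for as long as the imaged cells, will show whether VISTA survives the handling.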